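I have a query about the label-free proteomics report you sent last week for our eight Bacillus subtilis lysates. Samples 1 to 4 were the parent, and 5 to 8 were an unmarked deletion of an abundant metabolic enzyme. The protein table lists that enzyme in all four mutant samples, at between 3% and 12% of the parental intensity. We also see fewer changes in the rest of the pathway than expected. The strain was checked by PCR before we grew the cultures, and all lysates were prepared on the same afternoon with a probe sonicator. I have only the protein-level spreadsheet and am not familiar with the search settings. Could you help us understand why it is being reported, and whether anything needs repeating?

The likeliest explanation is that the signal was assigned to the enzyme during analysis or carried over from the parent samples, so please don't repeat anything yet. The protein table alone can't separate these possibilities:

- The software may have transferred identifications from the parent ("match between runs"), counted peptides shared with a related protein, or filled in missing values. I'll reanalyse using unique peptides, with matching and imputation off.
- Peptides may have carried over on our column. I'll check the run order and any blanks. A decline across successive mutant injections would fit, and reinjecting after washes should remove it.
- The sonicator probe may have transferred parent lysate. That signal would survive reinjection and tend to follow preparation order.
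- The cultures may have contained some parent cells, which a flanking PCR can miss.
- Less likely, a strain made by plasmid integration and excision (such as with pMAD) may have picked up a copy of the gene elsewhere. Flanking PCR would miss that copy, and it might still make some enzyme.

Could you send me the sonication order, deletion method and exact deletion boundaries, in case the peptides come from a retained fragment? Please also run a PCR with primers inside the deleted region on your stock and any saved pellets, with parent and water controls. If the mutant gives a band, restreak and retest single colonies. A mixed stock should yield negative colonies, while a strain with a displaced copy stays positive and needs replacing.

Only contaminated lysates, mixed cultures or a retained gene copy would need new samples, grown from verified single colonies and sonicated mutants first, cleaning the probe between tubes.

The modest pathway response may well be real, since this much parental material would blunt strong decreases but hide few other changes. Enzyme made by the mutant itself could keep the pathway running, though, so wait for the PCR before interpreting it.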